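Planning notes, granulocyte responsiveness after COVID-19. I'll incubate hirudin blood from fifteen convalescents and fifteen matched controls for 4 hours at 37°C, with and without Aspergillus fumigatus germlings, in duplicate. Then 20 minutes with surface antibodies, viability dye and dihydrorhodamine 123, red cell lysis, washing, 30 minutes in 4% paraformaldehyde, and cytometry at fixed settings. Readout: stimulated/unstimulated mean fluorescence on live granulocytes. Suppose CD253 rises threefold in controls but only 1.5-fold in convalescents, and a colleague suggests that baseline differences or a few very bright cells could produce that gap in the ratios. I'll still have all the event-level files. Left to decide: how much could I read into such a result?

If the gap is consistent across donors, I can read it as weaker relative CD253 induction by Aspergillus in convalescent granulocytes. My colleague's alternatives can both be settled from the files I will already have, so the experiment needs no change.

For baseline alone to halve the ratio, convalescents would need about twice the resting signal while reaching the same stimulated level. With fixed settings, that would be obvious on plotting each donor's unstimulated and stimulated values. It would also be a finding in itself, changing the description to higher resting expression with less further induction.

Rare bright cells would have to be extreme. For 1% of cells to lift a ratio from 1.5 to 3, they would need roughly 150 times the baseline mean, and would have to appear preferentially in stimulated control samples. Such a tail would stand out in the histograms, and the gap would vanish when I used medians. A shift of the main population would survive.

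I'll average the duplicates, compare log ratios with fifteen donors per group while respecting the matching, and report the effect with its confidence interval, allowing for the number of markers tested. Raw intensities and medians will go alongside. With similar baselines and a shift in the main population, the conclusion is that convalescents upregulate CD253 less in this four-hour assay. Fungal killing and infection risk are separate questions that this readout does not measure.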